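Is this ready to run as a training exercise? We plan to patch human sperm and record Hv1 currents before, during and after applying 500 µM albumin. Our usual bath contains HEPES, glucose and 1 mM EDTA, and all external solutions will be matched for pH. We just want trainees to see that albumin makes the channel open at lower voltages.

Best answer: Your reference solution includes something that can push the channel the same way as your stimulus, which is a familiar way to lose an effect. To erase it, though, that ingredient has to take up most of the available response. This appears to happen with Hv1 in HEK293T cells, where chelator shifts activation by around −40 mV and albumin then adds nothing. That is why activator screens in those cells need chelator-free solutions.

You are recording from human sperm, where the behaviour is known to differ. EDTA moves activation by only about −10 mV, against roughly −50 mV for albumin, and albumin still works with EDTA present. That leaves plenty for a trainee to see. Keep your usual bath and run the baseline, application and washout as written.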